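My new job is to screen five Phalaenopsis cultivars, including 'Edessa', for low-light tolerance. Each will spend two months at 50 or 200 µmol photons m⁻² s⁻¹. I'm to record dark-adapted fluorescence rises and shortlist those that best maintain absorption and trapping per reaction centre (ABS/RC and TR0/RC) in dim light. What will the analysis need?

Both scores assume that photosystem II units keep their excitation to themselves. In 'Edessa', dim growth light increases the estimate of sharing, or connectivity, and apparently reduced trapping can become increased trapping after correction. I could reject a cultivar because of an assumption. I can't presume the other four respond alike, so their traces will have to tell me.

I'll sample equally old leaves and save F50, F100 and F300 (named for their times in µs), FJ at 2 ms, and the maximum, Fm. First I need W = (F100 − F50)/(FJ − F50) and its no-sharing counterpart, WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5). Then VJ = (FJ − F50)/(Fm − F50) gets me to C = (WE − W)/[VJ × W × (1 − WE)].

I'll multiply ABS/RC and TR0/RC by 1 + C, trace by trace, compare that factor across cultivars and lights, and repeat the same tests and ranking.

It's tempting to trust the corrected ranking alone, but leaf optics could be bending the curves too. I'll show both, shortlist cultivars that do well in each, and flag any whose standing changes as model-dependent.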